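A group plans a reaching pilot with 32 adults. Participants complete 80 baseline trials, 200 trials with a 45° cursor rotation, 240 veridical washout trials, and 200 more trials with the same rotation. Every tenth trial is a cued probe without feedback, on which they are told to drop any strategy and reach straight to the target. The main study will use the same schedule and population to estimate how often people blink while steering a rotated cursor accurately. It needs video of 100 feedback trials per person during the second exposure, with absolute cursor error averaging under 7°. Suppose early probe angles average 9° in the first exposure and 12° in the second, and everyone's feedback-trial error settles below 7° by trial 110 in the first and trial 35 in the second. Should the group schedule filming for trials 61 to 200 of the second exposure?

Trials 61 to 200 contain 140 reaches, of which 14 are probes without a cursor. That leaves 126 feedback trials against a requirement of 100, so the window is long enough provided that people are accurate throughout it.

Faster relearning does not by itself guarantee that every part of adaptation improves. Earlier experience of a rotation helps people recall where to aim, but it could also weaken their automatic recalibration, leaving accuracy more dependent on deliberate aiming. The probes give no sign of this, since early angles average 12° in the second exposure against 9° in the first. Without a measure of spread, that difference should not be called a real increase, and incomplete washout could contribute to it. Neither qualification affects filming, however. The requirement concerns cursor error, whatever mixture of aiming and recalibration produces it, and that error was measured directly.

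A group average could conceal slow learners, but here all 32 participants settled below 7° by trial 35. Filming would begin 26 trials after that. The first exposure's figure of 110 trials would matter only if the main study failed to reproduce the faster relearning, and it uses the same population and schedule, including the same washout. An occasional slower participant remains possible, although even someone who settled as late as trial 89 would still supply 100 feedback trials.

The probes might also disturb the reaches that follow them, because participants must drop their strategy and then resume it. Those interruptions were already present when the pilot errors settled, and the criterion is an average that can tolerate an isolated miss. Even if the cues briefly altered blinking, omitting every reach immediately after a probe would leave 112 trials.

The pilot therefore supports the proposed window with good confidence, though it cannot promise that every future participant will qualify. Starting later would give up spare trials to solve a problem that nobody showed. The group should schedule filming for trials 61 to 200 as planned.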